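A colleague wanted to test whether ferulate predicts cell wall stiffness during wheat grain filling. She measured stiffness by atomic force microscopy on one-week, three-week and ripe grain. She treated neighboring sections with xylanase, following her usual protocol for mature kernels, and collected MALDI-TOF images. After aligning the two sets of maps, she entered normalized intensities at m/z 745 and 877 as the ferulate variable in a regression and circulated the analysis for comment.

The ferulate variable needs remeasuring before the regression can be interpreted. In the youngest grain it may largely track acetate, because plentiful acetylated oligomers at 743 and 875 cast M+2 isotope peaks over the scarce feruloylated ones. Mature kernels would never have exposed this weakness.

She should digest fresh sections from each stage with both xylanase and acetylxylan esterase, using a preparation shown to spare a feruloylated standard. When 743 and 875 are undetectable, she can refit using the remaining 745 and 877 intensities relative to the nonferuloylated signal.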